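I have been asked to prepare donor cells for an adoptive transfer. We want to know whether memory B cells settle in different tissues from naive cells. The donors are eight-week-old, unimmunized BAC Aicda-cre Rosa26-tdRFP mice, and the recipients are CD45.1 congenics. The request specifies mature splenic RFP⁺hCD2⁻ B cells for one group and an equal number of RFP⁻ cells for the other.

I need to know what I would be injecting. Cre can fire during B-cell development while hCD2 remains undetectable, so most red mature cells in donors this young could be naive. Both groups might then home alike for a trivial reason. Removing CD93⁺ cells would leave those that have already matured.

Reports differ between labs, so I will check our donors first. For each mouse, I will divide the RFP⁺ percentage among transitional T2 cells by that among mature non-germinal-center cells. Assuming steady labeling and equal survival, that roughly gives development's share of the red cells.

For transfer, I will take CD93⁻CD43⁻CD38⁺GL7⁻ RFP⁺hCD2⁻ B cells only if they are also IgM⁻IgD⁻, ideally with positive IgG or IgA staining. This sacrifices real IgM memory, so our conclusion will cover switched memory only. If the dose falls short, I will pool donors and leave the gate alone. I will also save an aliquot to confirm enrichment for mutated JH4 introns against unlabeled naive and germinal center controls.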